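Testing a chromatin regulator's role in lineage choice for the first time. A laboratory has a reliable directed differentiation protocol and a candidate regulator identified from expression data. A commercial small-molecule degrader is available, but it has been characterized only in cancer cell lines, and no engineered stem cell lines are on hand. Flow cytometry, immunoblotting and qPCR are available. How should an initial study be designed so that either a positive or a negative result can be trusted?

Validate the degrader in your own cells first, then make sure the protein is absent before and throughout the lineage decision.

1. Blot a dose range, roughly 10 nM to 1 µM, at 2, 6 and 24 hours. Choose the lowest nontoxic dose giving at least 90% loss. Recheck at later stages, since E3 ligase levels can change.
2. Pretreat to clear the protein before induction, trying 24 hours first. Even a fast degrader added at induction can give a false negative, possibly because the protein acts before it is gone or chromatin changes lag its loss. Replenish at every feed, and blot parallel wells at induction, midway and at harvest. Confirm that pretreatment leaves pluripotency markers intact.
3. Make pretreatment plus continuous dosing your main arm. Vary start and washout times separately to find the sensitive window in your system, checking protein recovery after washout.
4. Include vehicle, an inactive degrader analog and a condition known to shift fate, such as omitting an inducing factor.
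5. Run at least three independent differentiations. Score intended and alternative lineages by flow and qPCR, with absolute counts and viability, since selective death can mimic a fate change.

Trust a positive result once an unrelated degrader or CRISPR knockout reproduces it. If the compound recruits cereblon, also blot SALL4, a known off-target in human stem cells.

A negative result is credible when depletion held from before induction to harvest and the control shifted fate, though residual protein or a paralog could still compensate. If degradation is poor, switch to Cas9 RNPs in bulk cultures.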